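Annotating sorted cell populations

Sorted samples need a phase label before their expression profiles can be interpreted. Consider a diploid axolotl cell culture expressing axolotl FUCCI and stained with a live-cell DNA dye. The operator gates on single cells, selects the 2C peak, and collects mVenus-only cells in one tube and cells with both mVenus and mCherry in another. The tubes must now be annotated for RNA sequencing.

Label the double-positive tube G1/S and the mVenus-only tube G0/G1. In ungated material, this reporter can also show both colors at G2/M, and an EdU pulse spanning G2 plus M is needed to tell labeled G2/M cells from unlabeled G1/S cells. Here, however, both tubes came from the 2C peak. Cells at G2/M have 4C DNA and were already excluded, so EdU is unnecessary. Reports of the second overlap are inconsistent, so look for double-positive 4C events before ever dropping the DNA gate.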